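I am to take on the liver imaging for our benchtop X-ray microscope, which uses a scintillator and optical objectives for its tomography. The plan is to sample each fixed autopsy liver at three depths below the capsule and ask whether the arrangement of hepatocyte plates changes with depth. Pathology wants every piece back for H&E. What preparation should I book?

I'll pilot paraffin first, with freeze-drying in reserve. Default wax scans of liver show only coarse structure, but optimized ones can reach nuclei, and labs get differing results. So I need a slim core, hours to days of scanning, drift correction and phase retrieval, checked against H&E.

To the eye, unstained freeze-dried liver shows sinusoids and some nuclei that default scans miss, and histology survives. It shrinks to perhaps 30% of its volume, going by very few pieces. If wax shows the plates, I'll stay with it. If not, I'll freeze-dry a neighboring fixed piece.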